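A spot of yeast on a selective plate can stay blank although the two proteins being tested are able to bind. In this two-hybrid assay, growth also requires both partners to survive, and ordinary nutrients probably keep some partners too scarce by triggering their destruction. Whenever a report needs something besides the activity of interest, silence is ambiguous.

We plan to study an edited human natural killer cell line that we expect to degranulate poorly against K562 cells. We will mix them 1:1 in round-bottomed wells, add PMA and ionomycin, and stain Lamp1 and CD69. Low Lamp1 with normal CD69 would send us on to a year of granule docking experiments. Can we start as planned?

Ask what else this signal needs. Secretory competence stands where binding stood, and attachment to K562 may stand where protein survival stood. If attachment fails, we will underrate the granules and could spend that year on the wrong step. The match is only in the logic, so stabilising a protein is no remedy here.

In mouse cytotoxic T cells, PMA and ionophore can induce strong CD69 while most degranulation still depends on integrin contact. Results differ among labs even there, so for natural killer cells this is a suspicion to check before committing.

Add unstimulated, drugs-only and targets-only wells, and compare LFA-1 blockade at 10 µg/mL with an isotype control. If the suspicion holds, blockade should shrink the secretion that targets add to the drugs. Measure conjugation too, because ineffective blockade does not exclude other integrins. Begin the docking work once adhesion and force transmission prove intact.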